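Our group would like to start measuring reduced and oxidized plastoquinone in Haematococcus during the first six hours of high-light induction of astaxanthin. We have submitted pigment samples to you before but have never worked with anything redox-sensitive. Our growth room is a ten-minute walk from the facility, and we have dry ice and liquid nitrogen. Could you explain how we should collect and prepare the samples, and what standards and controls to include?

Please freeze the samples in your growth room, because PQ redox state changes within seconds. Filter about 5 mL onto glass fiber under the treatment light, plunge it straight into liquid nitrogen, and bring it over on dry ice. Store at −80 °C. Try three cultures at 0, 0.5, 1, 3 and 6 hours, with cell counts.

Just before injection, grind the frozen filters thoroughly in cold ethyl acetate and extract twice, as the cell walls toughen during induction.

Include PQ-9 and borohydride-reduced PQ-9 standards, plus a PQH2 spike to check for oxidation. At 0 and 6 hours, prepare oxidized controls (20 µM DCMU, five minutes of light) and reduced controls (15 seconds of saturating light). Report PQH2 over total PQ and keep any values above the reduced control, since longer illumination may also reduce stored PQ (probable in Chlamydomonas, uncertain in Haematococcus). Send us a small pilot first to check recovery and interference from astaxanthin esters.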